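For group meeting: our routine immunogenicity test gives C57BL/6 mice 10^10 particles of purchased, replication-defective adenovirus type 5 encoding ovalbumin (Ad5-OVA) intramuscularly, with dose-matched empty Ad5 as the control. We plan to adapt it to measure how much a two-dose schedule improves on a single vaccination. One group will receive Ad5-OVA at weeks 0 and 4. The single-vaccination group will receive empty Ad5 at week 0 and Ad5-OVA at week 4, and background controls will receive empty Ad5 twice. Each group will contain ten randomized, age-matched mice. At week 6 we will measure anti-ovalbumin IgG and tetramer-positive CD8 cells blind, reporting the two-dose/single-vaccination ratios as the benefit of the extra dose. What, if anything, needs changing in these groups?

For your ratio to measure the benefit of an extra dose, the single-vaccination group has to respond as a mouse receiving its first vaccination would. Randomization, age matching and blinding take care of allocation and readout, and both vaccinated groups are sampled two weeks after their last Ad5-OVA injection. That leaves the assumption that empty Ad5 at week 0 does nothing to the later response.

In your routine test, empty vector is a good control because it lacks ovalbumin and nothing follows it. But it carries the same capsid as the vaccine, and being replication-defective does not stop it being immunogenic. Four weeks after 10^10 particles, you should expect neutralizing antibodies and Ad5-specific T cells, which can reduce transduction and shorten ovalbumin expression. Your single-vaccination mice would therefore receive their only dose of antigen against established vector immunity.

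Might that cancel out, since the two-dose mice also have vector immunity at week 4? It would not, because those mice were primed to ovalbumin without any such obstacle. A blunted boost is a real cost of the two-dose schedule, whereas a blunted prime is no part of a single vaccination. The denominator would probably be depressed, and you could see a large ratio even if the second dose added nothing, although not every lab finds this suppression, and antibody responses occasionally go up. Giving buffer instead leaves total vector exposure unequal, but that difference belongs to the schedules you are comparing.

Timing also affects the interpretation. The two-dose mice have had six weeks since priming, and IgG can keep rising well beyond two weeks without a boost. A week 4 single dose matches the time since the last injection, but cannot separate that maturation from the effect of the extra dose. The background group raises neither problem, as it never receives ovalbumin.

I would therefore replace the week 0 empty Ad5 in the single-vaccination group with formulation buffer, and add a group given Ad5-OVA at week 0 and buffer at week 4 to show what the boost itself adds. Keep the two-dose and background groups as they are.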